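Geneticists compare RNA from the two X chromosomes to estimate what fraction of cells uses each. Some samples, though, are unbalanced across other chromosomes too, perhaps because they are mixtures, and these exaggerate the skew. You discover that the whole specimen is inflating your measurement only by looking beyond the part you care about.

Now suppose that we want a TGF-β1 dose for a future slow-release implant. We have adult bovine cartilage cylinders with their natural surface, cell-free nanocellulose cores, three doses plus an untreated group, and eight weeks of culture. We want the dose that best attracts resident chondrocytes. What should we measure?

Here again the specimen's general condition can feed the readout, so groups in different condition can differ for the wrong reason. The core is our X chromosome, and the surrounding cartilage is the rest of the genome. Its surface can wear away in culture, which seems to let chondrocytes out. A dose that preserves the matrix may then collect fewer cells than a decaying control, and you would discard it.

Not every lab sees this, so test it in your own tissue. Cut vertically, and in every section count implant cells and grade erosion, blind, from zero for smooth to three for complete surface loss. Read the two together, dose by dose. If the erosion grades barely overlap between doses, report that you cannot separate attraction from release.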